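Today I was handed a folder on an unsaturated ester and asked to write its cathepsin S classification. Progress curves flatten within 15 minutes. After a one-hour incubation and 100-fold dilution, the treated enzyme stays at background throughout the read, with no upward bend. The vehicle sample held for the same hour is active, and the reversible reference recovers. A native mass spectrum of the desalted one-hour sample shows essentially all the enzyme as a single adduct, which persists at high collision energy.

Do I need a longer incubation? That matters when activity returns, because a mild electrophile may inhibit quickly but bond over hours. In that case I would compare 1 and 12 hours against equally aged controls before writing "reversible".

Here nothing returns after one hour. Very slow release could mimic that, but the persistent adduct supports a reaction that is already complete. Waiting overnight would not change my decision. I will divide the final rate by the vehicle rate and report irreversible inhibition of cathepsin S on this timescale, stating the one-hour preincubation.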